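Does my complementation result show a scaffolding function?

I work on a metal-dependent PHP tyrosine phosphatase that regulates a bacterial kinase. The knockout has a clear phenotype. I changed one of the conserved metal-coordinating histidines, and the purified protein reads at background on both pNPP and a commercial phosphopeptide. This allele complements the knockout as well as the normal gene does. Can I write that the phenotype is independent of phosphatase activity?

Not yet, because your mutant may still work on the kinase. Losing a metal ligand can wipe out activity on small substrates while leaving enough to dephosphorylate the real partner. How common this is remains unknown, but for now you have shown only that the histidine is dispensable.

Make the motif III catalytic arginine-to-alanine mutant as well, since it is a better bet for complete inactivation, and assay both on the phosphorylated kinase. Try 5 µg of each protein in 50 µl, pH 8, with 1 mM manganese chloride, at 37°C for two hours. Run wild type, an EDTA reaction, and a tube without enzyme alongside.

Probe for phosphotyrosine (pY) and total kinase, then calculate:

Fraction remaining = (pY/kinase with enzyme) ÷ (pY/kinase without enzyme).

You want a mutant that leaves this near one under conditions where wild type drives it down. Repeat the complementation with that allele, confirming normal levels and folding. If it rescues and the cellular kinase remains hyperphosphorylated, your claim is supported. If rescue disappears, the phenotype probably needs catalysis.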